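A plant microscopist who gets the same mitochondrial length week after week will naturally assume that it's the true length. But in Arabidopsis, the dye MitoTracker Red can make mitochondria look longer than genetically encoded markers do, possibly by disturbing their membrane voltage. Stain every seedling and you reproduce the error beautifully.

Now cross the corridor to bacteriology, where Congo red in the agar reveals secreted polysaccharide. A mutant with a fragile envelope looks pale, and restoring its gene restores the colour. Convincing? The dye can inhibit that mutant's growth, leaving less to stain, and the gene restores resistance too. Both laboratories have satisfying controls, and both have treated an active chemical as a spectator.

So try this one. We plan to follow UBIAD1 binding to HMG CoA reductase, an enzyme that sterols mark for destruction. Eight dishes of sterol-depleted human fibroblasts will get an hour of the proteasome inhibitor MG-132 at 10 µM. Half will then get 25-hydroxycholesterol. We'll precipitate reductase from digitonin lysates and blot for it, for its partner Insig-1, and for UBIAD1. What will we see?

Ask yourselves what our dye is. What touches all the living cells purely for our convenience? The MG-132. And our satisfying controls are the reductase and Insig-1 bands, which should both be strong. You couldn't deduce the next part, so I'll tell you: bound UBIAD1 goes down. That rests on little evidence, and we don't know the size of the drop. Perhaps the rescued enzyme makes enough isoprenoid product to dislodge it. Whatever the reason, you could look at that blot and dismiss a real partner.

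So protect your bait with the clock. Omit the inhibitor from all eight dishes, give vehicle or 1 µg/ml sterol for 45 minutes, and lyse cold. You'll lose some reductase, which is acceptable, because UBIAD1 binds by about 30 minutes and stays bound as the enzyme declines. Check that both partners rise with sterol. And if your only negative comes from inhibited cells, repeat it with and without the drug before believing it.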